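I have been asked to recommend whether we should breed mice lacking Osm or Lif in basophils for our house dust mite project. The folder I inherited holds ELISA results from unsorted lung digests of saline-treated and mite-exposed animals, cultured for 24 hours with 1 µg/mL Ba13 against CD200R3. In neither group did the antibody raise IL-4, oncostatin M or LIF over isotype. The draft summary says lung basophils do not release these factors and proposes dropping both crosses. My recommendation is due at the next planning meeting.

The breeding decision depends on whether those basophils were ever activated, and with IL-4 flat I have no sign that they were. Lung basophils transcribe Cd200r3, yet this dose of Ba13 can do nothing measurable in a digest that responds well through FcεRIα. We could be abandoning two useful lines over an antibody choice.

The LIF result is doubly uninformative. Even after successful stimulation, its rise is gone by 24 hours. I need a repeat with the anti-FcεRIα antibody MAR-1 and a 3-hour harvest, which will also lower the background.

I will perfuse and mince lungs from both groups, then give them 45 minutes at 37°C in supplemented DMEM containing collagenase IV (1.6 mg/mL) and DNase I (100 µg/mL). At the half hour they go through an 18-gauge needle. After a 70 µm filter and red cell lysis, I will put a million cells in each well of a 96-well plate, in 200 µL of DMEM with serum. The saline group should respond without priming.

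Each group gets MAR-1 at 1 µg/mL, untreated wells and its own isotype wells, because mite exposure can lift basal oncostatin M too. Support for the antibody difference is limited and varies between labs, so I will check it with parallel Ba13 wells. At 3 hours I will collect for all three ELISAs, and I will interpret the other two only if IL-4 exceeds isotype.

I also want basophil counts and c-Kit staining, so I can spot differences in abundance or mast cell content. Neutrophils are a possible oncostatin M source, and MAR-1 can engage some Fcγ receptors. Any positive result therefore needs confirming by basophil depletion or purification before we commit cage space.

For now, I will recommend keeping both crosses under consideration until the repeat is done.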